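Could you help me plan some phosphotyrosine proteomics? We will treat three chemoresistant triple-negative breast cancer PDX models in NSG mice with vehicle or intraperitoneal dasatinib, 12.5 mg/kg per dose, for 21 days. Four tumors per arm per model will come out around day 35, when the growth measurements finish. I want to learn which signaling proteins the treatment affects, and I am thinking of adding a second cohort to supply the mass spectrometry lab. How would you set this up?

Hold off on the second cohort, because your day 35 tumors can answer this. Dasatinib's short half-life makes a two-week gap look hopeless, but in these models Src family kinases, their substrates, DDR1 and ephrin receptors are still less phosphorylated than in controls at that point. Expect this even in tumors that resume growing during treatment, and include those too.

1. Flash-freeze all four tumors in each arm, recording their sizes and the time since the final injection.
2. Label the digests with isobaric tags, immunoprecipitate with phosphotyrosine antibodies, and follow with metal affinity enrichment.
3. Normalize loading to the channel medians of the immunoprecipitation supernatant.
4. Calculate log2(intensity / mean vehicle intensity) for each site, keeping the models separate, and compare arms with Benjamini–Hochberg correction.
5. Look for a joint fall in the drug's targets and their substrates, and check the fit by kinase enrichment on the decreased phosphoproteins.

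Describe the result as lower phosphorylation two weeks after treatment. Book the instrument time for the animals you already plan to dose.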